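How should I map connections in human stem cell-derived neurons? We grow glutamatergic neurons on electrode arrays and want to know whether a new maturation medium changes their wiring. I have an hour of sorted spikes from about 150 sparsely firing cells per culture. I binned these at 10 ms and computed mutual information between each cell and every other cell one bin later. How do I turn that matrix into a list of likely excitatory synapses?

Best answer: Split your top scores by correlation sign before choosing a cutoff. Mutual information also rewards a spike that predicts silence, as does transfer entropy. Even among excitatory cells, many top pairs can be anticorrelated, and most of those are unconnected. Where they are common, dropping them can multiply your yield severalfold at the same precision.

1. Choose the lag. Real synapses can look negative at the wrong one. If timing is precise and delays vary, scan with roughly 1 ms bins and take each sign at the pair's cross-correlation peak. Combining that scan with this pipeline is untested, so simulate it first.
2. Binarize the trains. For source i and lagged target j, count bins where both fire (n11), neither fires (n00), only i fires (n10) and only j fires (n01).
3. Multiply each score by the sign of n11·n00 − n10·n01. Plot unsigned scores against correlation, report the tail's negative fraction, and keep only positive pairs. Expect the largest gain here, unless that fraction is small.
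4. Raise the retained scores to the power that minimizes skewness.
5. Compute background as i's mean outgoing score times j's mean incoming score, excluding the pair itself. Regress scores on background and keep the residuals.
6. Divide each residual by sqrt(max(v, median v)), where v is the product of the standard deviations of i's outgoing and j's incoming residuals.
7. Choose widths, lags and thresholds in simulations resembling your cultures, counting connections at fixed precision after each step. Judge recovery against synapses whose target ever fired in the source's bin or the next.

Compare reciprocity and clustering between media at matched edge density. Support for this approach comes from one simulated network design, so your gains may differ. Survivors remain candidates, unused synapses stay invisible, and negative pairs do not establish inhibition.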